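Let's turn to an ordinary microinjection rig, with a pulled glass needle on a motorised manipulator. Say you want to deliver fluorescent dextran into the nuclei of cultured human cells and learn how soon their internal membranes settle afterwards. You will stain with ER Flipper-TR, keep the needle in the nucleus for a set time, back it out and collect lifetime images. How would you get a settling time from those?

You'd probably fit a decay from the moment the needle leaves. But taking a probe out needn't lower the signal. In HeLa cells, withdrawing a pyramidal FluidFM probe sends lifetime higher than it was during indentation. Withdrawing a sharpened cylinder doesn't. For glass needles we don't know, so you measure it.

Hold dwell time and withdrawal speed constant. Image before entry, repeatedly with the needle in, immediately after exit and later on. Use a two-exponential reconvolution, fix the short component in each image and read the long one.

Now comes the important part. In each cell, take the first lifetime after exit and subtract the last before it, separately for ER, envelope and entry site. Does that difference exceed the noise and trend during the dwell? If the signal was already climbing, also leave the needle in other cells for the same total time.

If lifetime holds steady or falls, carry on with your needle. If it steps up, don't call that relaxation. Study recovery with a sharpened FluidFM cylinder, remembering that it deforms nuclei more and punctures more readily than a pyramid.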